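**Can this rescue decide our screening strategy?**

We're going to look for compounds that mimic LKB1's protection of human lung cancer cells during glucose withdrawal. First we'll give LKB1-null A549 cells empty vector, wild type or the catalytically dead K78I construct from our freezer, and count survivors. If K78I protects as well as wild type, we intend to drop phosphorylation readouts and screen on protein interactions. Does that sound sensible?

Add a D194A line before you make that choice. Despite the label on your tube, K78I is reported to work at roughly one tenth of wild-type activity. What remains is enough to matter for transcription, where K78I resembles wild type more and inactive D194A resembles the knockout more. Whether it is enough for survival in your cells needs testing, or you could discard the very readouts your screen requires.

Express all the constructs from an EF1a lentiviral vector at a multiplicity of infection below 1, and confirm similar LKB1 levels. Probe for phospho-SIK as well, with wild-type lysate diluted into null lysate to show how weak a signal you can see. Sort out any poor expression or raised phospho-SIK in the D194A line, and then withdraw glucose from all four lines together.

Protection by wild type and K78I without protection by D194A suggests that a little catalysis is sufficient, provided D194A's localization and partner binding are intact. Move to an interaction-only screen only if D194A protects as well.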